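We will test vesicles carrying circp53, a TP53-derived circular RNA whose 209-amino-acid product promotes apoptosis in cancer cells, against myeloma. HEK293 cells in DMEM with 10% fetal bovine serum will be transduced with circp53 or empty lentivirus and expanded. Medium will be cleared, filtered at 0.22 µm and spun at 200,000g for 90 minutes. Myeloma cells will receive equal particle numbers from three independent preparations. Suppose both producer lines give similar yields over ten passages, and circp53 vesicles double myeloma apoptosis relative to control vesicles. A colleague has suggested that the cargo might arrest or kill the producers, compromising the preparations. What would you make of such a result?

I'll start by asking how much producer damage could hide in ten passages. At roughly 1:5 splits, that is about 23 doublings. A deficit of just 10% per passage would compound to about a third of the control's cumulative cell number, so substantial arrest or death would be hard to miss during expansion. There is also a reason to expect tolerance: HEK293 cells express adenoviral E1B proteins, which restrain p53 and mitochondrial apoptosis. A cargo that kills myeloma cells needn't kill them. Selection for cells that have silenced the construct is possible, but would weaken the effect instead of creating it. Sustained, similar yields make the colleague's explanation unlikely.

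Next I consider the serum. Unless depleted, 10% serum contributes bovine vesicles and lipoproteins that can rival or outnumber the producers' particles, and many will pellet at 200,000g. That makes particle counts a less sensitive guide to producer health than cell growth. However, both arms receive the same background. If half the particles were bovine, the effective dose would be halved in both, which affects the estimated potency but doesn't explain a doubling of apoptosis.

Finally, lentivirus would pass the filter and pellet too. But these cells lack packaging functions, and the original inoculum loses infectivity over days while being diluted roughly ten-million-fold over ten passages. Carryover from expanded cultures should be negligible.

I would take the result at face value: vesicle preparations from circp53-expressing cells roughly double myeloma apoptosis at an equal particle dose, with no indication that failing producers are responsible. Recording viability at harvest would document that cheaply. To attribute the effect specifically to delivered RNA and its 209-amino-acid product, I would next measure the back-splice junction in vesicles and recipients, and compare a version whose start codon is disabled.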